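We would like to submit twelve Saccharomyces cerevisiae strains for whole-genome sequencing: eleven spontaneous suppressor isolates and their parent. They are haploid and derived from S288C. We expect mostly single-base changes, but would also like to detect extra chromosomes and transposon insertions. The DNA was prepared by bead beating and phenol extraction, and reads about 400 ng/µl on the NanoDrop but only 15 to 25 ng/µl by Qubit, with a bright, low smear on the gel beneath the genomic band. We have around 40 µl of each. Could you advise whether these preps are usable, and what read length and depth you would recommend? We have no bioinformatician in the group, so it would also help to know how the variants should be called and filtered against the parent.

The preps are very likely usable after a cleanup. The low smear and inflated NanoDrop readings are typical of RNA, so trust the Qubit, which gives 600 to 1,000 ng each. Treat with RNase A at 100 µg/ml for 30 minutes at 37°C, purify with magnetic beads, elute in 30 µl of 10 mM Tris and remeasure. The smear should disappear, and 100 to 200 ng suffices for most library kits. Re-extract only if the genomic band is lost.

I recommend Illumina paired-end 150 bp reads at about 50-fold depth, or two to three million pairs per strain, with 400 to 500 bp inserts. Choose PCR-free libraries if yield allows, for more even coverage.

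The analysis can be done without programming in Galaxy. Trim with fastp, align to S288C with BWA-MEM, mark duplicates and call all twelve together in FreeBayes with ploidy one. Keep variants with at least ten reads and 90% support that are absent from a well-covered parent, annotate with SnpEff and inspect in IGV. Genes hit in several independent isolates are your best candidates, to be confirmed by crossing or reconstruction.

Extra chromosomes show as doubled depth relative to the parent, and variants on them may have only 50% support, so relax the filter there. Ty insertions need a separate split-read analysis, such as McClintock, with long reads as a fallback for unexplained isolates.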